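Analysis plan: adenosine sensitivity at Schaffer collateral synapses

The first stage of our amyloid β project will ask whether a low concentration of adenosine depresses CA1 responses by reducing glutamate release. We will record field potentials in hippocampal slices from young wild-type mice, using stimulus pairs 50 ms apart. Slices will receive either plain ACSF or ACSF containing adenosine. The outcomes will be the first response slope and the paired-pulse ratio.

We will interpret the paired-pulse ratio in the conventional way. That interpretation becomes unsafe when hippocampal synapses are exposed to amyloid β oligomers, because low doses can raise release while leaving the ratio unchanged. Results under that exposure differ between labs and doses, so such experiments need release checked by imaging in the preparation concerned. The slices in this stage come from wild-type animals and receive only ACSF or adenosine. With no added or overproduced amyloid β, that problem does not arise.

For each slice, we will average the sweeps from a stable 10-minute baseline and from the last 5 minutes of treatment. We will divide the second slope by the first in each average, then compare the change between adenosine and control slices, accounting for slices that share an animal.

Lower release usually leaves more room for facilitation. We will therefore report a smaller first response with a higher ratio as evidence that adenosine reduces release, using the field recordings alone.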